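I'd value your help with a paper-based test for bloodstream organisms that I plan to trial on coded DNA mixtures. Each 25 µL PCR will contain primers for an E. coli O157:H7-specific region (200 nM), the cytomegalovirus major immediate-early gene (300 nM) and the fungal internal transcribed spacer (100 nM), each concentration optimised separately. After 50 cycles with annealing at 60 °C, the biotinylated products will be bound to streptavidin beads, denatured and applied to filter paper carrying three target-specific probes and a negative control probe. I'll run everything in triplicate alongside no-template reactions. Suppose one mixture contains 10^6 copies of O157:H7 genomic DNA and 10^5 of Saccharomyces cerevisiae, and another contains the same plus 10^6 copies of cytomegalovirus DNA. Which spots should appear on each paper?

Three primer pairs sharing a tube for 50 cycles could well make some primer dimers or misprimed products. To change your result, though, these would have to either bind a probe or suppress a real amplicon. They will generally lack the internal sequences that the probes recognise, so carrying biotin will not give them a spot. Suppression matters mainly when template is scarce, whereas 10^5 to 10^6 copies should yield abundant product within roughly 20 to 25 cycles, ahead of rare mispriming events at 60 °C. The yeast has the lowest input and primer concentration, but its spacer occurs in roughly 100 to 200 copies per genome, and 100 nM primer allows up to 2.5 pmol of product, which is ample for hybridisation.

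The first paper should therefore show two spots, O157:H7 and fungal, with the cytomegalovirus position blank. The second should show all three target spots. The negative control probe should stay blank on both, as should the no-template papers, and the triplicates should give the same patterns.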